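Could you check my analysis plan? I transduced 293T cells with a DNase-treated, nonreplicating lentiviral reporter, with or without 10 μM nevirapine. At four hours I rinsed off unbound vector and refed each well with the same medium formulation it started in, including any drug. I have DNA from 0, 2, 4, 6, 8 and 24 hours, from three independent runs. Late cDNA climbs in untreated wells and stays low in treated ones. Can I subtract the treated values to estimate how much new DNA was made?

Yes. A medium change complicates this kind of experiment when it is meant to remove nevirapine and restart reverse transcription, because synthesis can remain suppressed for hours afterward. Your treated wells were refed with drug, and your untreated wells never saw it. Neither arm has to recover from anything, so the ordinary inhibitor-control analysis applies.

1. Check the qPCR. Confirm that the standards cover your sample range, that amplification efficiency is acceptable and that the no-template wells are clean. Flag readings below the quantification limit.

2. Convert each reading to copies per cell equivalent, using the standard curve and a cellular reference gene. This corrects for differences in the amount of DNA recovered.

3. Plot both arms before subtracting. A low treated signal that does not climb is what you expect from an effective block. It estimates the background from residual plasmid and any DNA already present in the particles, along with any slight leakage through the block.

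4. Within each run, calculate new cDNA at each time as untreated copies minus treated copies. Match the harvest times, because rinsing can lower the background. Keep small negative differences, since setting them to zero biases the mean upward.

5. Average the three corrected curves and show the variation between runs. Average technical replicates first, so that they are not counted as independent experiments.

6. Keep vector addition as time zero, and estimate the accumulation rate from the rising part of the curve. Report the 24-hour value separately, because cell division and DNA loss will have affected copies per cell by then.

You can describe the result as nevirapine-sensitive late cDNA accumulation. The samples you already have are enough to answer your question.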